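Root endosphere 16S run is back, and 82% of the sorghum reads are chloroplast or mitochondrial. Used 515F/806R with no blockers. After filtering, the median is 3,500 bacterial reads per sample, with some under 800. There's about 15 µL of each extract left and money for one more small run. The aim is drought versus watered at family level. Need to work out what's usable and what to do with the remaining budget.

Most of this should be usable, since 3,500 reads is enough for the common families. I'll check rarefaction curves, compare the thin samples with my blanks, and provisionally drop anything under 1,000. First I need to see whether those cluster in one treatment, since dropping them could bias the comparison.

I'll run Bray-Curtis PERMANOVA rarefied to about 1,000 and again at 2,000 to check that the result holds, then ANCOM-BC2 on unrarefied family counts. A big drought shift, such as the usual rise in Streptomycetaceae, should show. Rare families won't be reliable.

The best use of the money is to reamplify with the same primers plus plastid and mitochondrial PNA clamps, starting around 0.5 to 1 µM each with a 78 °C clamping step before annealing. I'll check that the clamps match my dominant host reads and test a few extracts first. At 2 µL per PCR, I can keep half of each in reserve.

Ideally I'll rerun every sample, with blanks and a mock community, and analyse that run separately, because clamps can shift composition. If they won't all fit, I'll take a balanced set from both treatments. If PNAs cost too much, resequencing the existing libraries, weighted towards the weak ones, is the fallback. Switching to 799F/1193R avoids most chloroplast reads, but means redoing everything.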